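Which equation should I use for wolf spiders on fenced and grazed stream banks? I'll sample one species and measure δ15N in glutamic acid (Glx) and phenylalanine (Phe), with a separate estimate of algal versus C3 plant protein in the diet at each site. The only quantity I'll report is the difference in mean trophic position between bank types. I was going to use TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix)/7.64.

An ordinary feeding step widens Glx−Phe by about 7.6‰, whereas a streamside wolf spider's own step appears to add much less. That matters when you want a spider's absolute position or its height above an insect, which your equation would probably underestimate. In those cases you would count the spider step separately at a working value of 1.89‰, gaining about 0.75 of a level.

You, however, are subtracting one spider mean from another. Both would gain exactly the same amount, so the adjustment cancels and your equation does the job.

Put your effort into the baseline. Calculate β_mix = 3.4f − 8.4(1 − f) from each site's own algal protein share, f. If f is wrong by 0.1 for one bank type, your contrast shifts by about 0.15 of a level. Include that uncertainty in the interval, together with the variation among sites and the errors in the measurements and constants.

Go ahead with the standard equation, and report the fenced-minus-grazed difference.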